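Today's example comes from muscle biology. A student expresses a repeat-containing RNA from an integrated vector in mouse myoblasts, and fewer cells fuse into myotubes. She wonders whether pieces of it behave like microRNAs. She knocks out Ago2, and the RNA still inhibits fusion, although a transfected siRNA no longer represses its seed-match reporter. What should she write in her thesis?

Writing "independent of RNA interference" could discard the true mechanism. Other Argonautes also repress through seeds, and expressed hairpins can stay active where Ago2 loss disables a transfected siRNA. Reports are mixed, so check this in your own cells. She should express two known seed-acting shRNAs just as she expressed her RNA, comparing them with a scrambled hairpin in each genotype. Only if the knockout stops those hairpins does her result argue against interference. Otherwise, she writes, "Ago2 is not required in these myoblasts, and RNA interference remains possible."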